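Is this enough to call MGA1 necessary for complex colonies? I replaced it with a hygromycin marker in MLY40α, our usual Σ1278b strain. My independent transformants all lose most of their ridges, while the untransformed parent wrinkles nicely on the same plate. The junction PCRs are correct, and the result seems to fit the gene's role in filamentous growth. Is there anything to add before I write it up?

You would be reporting a two-gene phenotype as the effect of one. MLY40α has a premature stop in RIM15 (1216G>T), although its supposed congenic partner, MLY41a, does not. The stop costs few ridges by itself, but strongly enhances mga1Δ and tpk2Δ, which otherwise do little to colonies. Every transformant inherits it, so their agreement cannot settle this. Nor does a filamentation defect reliably predict smoothness.

Most importantly, sequence RIM15 and repeat the knockout in an intact parent, either MLY41a or a repaired MLY40α. Base your claim on that pair.

If the new MATa knockout differs from your old one, remember that MATα itself lowers complexity slightly in this lineage. Cross the new knockout to a differently marked MATα rim15Δ, dissect tetrads, and compare all four genotypes within each mating type. Grow several segregants of each together on yeast extract and peptone agar with 0.5% glucose, and score them blind on day six. Synergy means the double loses more than both singles combined.

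Such scores are approximate, as is the evidence behind this advice. Restoring RIM15 in your present mutant provides a direct check, and should make its phenotype milder.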